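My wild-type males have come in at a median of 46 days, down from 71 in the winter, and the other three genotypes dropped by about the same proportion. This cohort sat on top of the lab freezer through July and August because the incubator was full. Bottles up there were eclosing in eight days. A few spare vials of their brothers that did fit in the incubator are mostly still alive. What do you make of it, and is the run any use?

They almost certainly ran hot. Egg to adult takes about ten days at 25°C, so eight suggests roughly 28 to 29°C, which is plausible above a freezer shedding heat in summer and enough to explain a 35% drop in lifespan. The similar fall across genotypes fits, and the surviving brothers argue strongly against the food or the stocks.

The run has some use as supporting evidence. If all four genotypes shared the spot and their vials were intermixed, you can compare them within the cohort, and it is encouraging that the winter pattern held. However, I wouldn't pool it with the winter data or present it as a 25°C replicate. Be more cautious if each genotype had its own tray, since temperature probably varied across the freezer, or if any involve GAL4 or temperature-sensitive alleles.

Here is what I'd do next:

1. Leave a logger on the freezer for a few days, with another in the incubator. This should confirm the difference, though it will understate the summer heat if the room has cooled.
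2. Keep scoring the brothers. Even a few vials will show whether their median lands near 71 days. If it falls well short, check the food batch and transfer schedule too.
3. Analyse the run separately, comparing each genotype with its own wild-type control, and label it as uncontrolled ambient temperature. Look for bursts of deaths shared across genotypes, which suggest hot spells or dried food and would weaken it as ageing data.
4. Repeat anything you want to publish in the incubator at 25°C and about 60% humidity, with 100 to 150 males per genotype and fresh food every two to three days. Breed from parents kept at 25°C and rear the cohort there too, because developmental temperature also affects lifespan.

If space is still tight, borrow a shelf elsewhere or run smaller blocks that each contain all four genotypes. Backup stocks are the best thing to move out, as they do fine in a cool cupboard.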